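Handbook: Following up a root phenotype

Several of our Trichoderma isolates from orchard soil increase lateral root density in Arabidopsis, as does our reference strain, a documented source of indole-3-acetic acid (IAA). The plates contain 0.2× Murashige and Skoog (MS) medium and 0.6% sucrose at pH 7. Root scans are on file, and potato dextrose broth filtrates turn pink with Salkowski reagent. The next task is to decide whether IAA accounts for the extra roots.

IAA output depends on the medium. Known producers can test negative in dilute MS with plentiful tryptophan and still promote branching there, so pink broth cannot settle the question.

1. Grow each strain for 48 hours in liquid plate medium and, separately, in broth, which tests capacity. Even close relatives differ.
2. Transfer to fresh medium with or without 10 mM tryptophan for 48 hours to test precursor dependence. Carry fungus-free controls throughout.
3. Concentrate the indoles by extracting 30 mL of filtrate (pH 3) with 15 mL of ethyl acetate in darkness, drying, and dissolving in 50 µL.
4. Chromatograph 5 µL on silica with standards, using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Stain with van Urk and Salkowski reagents (1:3; 90°C, seven minutes). Other metabolites co-migrate, so probable IAA must also match in colour and intensify with tryptophan.
5. Verify auxin activity by staining DR5::GUS seedlings after 24 hours with extract, solvent or IAA.

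When only broth is positive, production on the plates is unsupported, though not excluded. Try divided plates for volatile effects, controlling for carbon dioxide.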